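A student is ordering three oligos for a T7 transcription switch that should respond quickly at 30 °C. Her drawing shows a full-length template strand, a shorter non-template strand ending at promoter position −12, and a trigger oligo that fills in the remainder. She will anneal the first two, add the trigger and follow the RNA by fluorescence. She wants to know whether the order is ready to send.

**Will this layout respond as quickly as it could?**

No. Although sparing the strand that polymerase reads seems prudent, her non-template nick at −12 can be expected to roughly double the response time.

**What should she order?**

She needs a continuous non-template strand, a template ending at −12, and a trigger that docks upstream and completes the template side. That arrangement approaches intact-promoter speed.

**How can she confirm the gain?**

The factor rests on limited evidence, so she should time both layouts beside intact and trigger-free controls, matching transcript and enzyme batch.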